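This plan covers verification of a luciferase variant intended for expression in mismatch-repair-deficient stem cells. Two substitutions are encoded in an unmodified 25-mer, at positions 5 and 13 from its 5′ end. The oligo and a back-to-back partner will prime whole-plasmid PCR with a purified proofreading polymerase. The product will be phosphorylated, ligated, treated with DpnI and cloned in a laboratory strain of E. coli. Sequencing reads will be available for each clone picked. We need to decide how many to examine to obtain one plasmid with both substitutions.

We will sequence four clones and accept one that has both substitutions, an intact ligation junction and no other changes in the expression cassette. If none passes, we will check the template digestion and primer quality before picking more.

A change at position 5 would need special handling if the oligo itself had to anneal to a replicating chromosome in the stem cells. There, an endonuclease appears to remove the 5′ arm, and the outer change is usually lost unless the three linkages immediately 3′ of it are phosphorothioates.

In this project the oligo is extended in a tube, with no cellular endonuclease present. Its 5′ arm becomes part of the product and is copied in later cycles, so both substitutions are fixed in both strands before any cell receives the DNA. The stem cells will only encounter the finished plasmid, and their repair status has no bearing on its construction. Most clones should carry both changes. Standard primers and the usual small screen are therefore appropriate.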